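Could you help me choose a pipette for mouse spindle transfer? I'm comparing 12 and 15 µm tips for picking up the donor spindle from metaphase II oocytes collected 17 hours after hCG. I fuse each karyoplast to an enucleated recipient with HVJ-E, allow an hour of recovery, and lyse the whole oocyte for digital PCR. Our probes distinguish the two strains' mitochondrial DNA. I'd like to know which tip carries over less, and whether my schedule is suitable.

Most people would keep that schedule and compare donor mitochondrial fractions, and here that is right. Recovery becomes a concern when ICSI follows, since aspiration and fusion can set meiosis going without sperm. Injecting just before transfer may then help, though findings vary among labs and you would need to verify it locally. Your oocytes go into lysis buffer, so there is no fertilization to lose. For each one, divide spindle-donor mitochondrial copies by total copies. Alternate tips within sessions, include unmanipulated recipients to establish background, and compare the two groups.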